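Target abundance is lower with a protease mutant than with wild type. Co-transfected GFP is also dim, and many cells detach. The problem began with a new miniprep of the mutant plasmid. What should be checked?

Suspect the new miniprep first, most likely endotoxin or carryover of salt or ethanol. Dim GFP and detaching cells indicate toxicity or poor transfection, so the lower target level cannot yet be attributed to the mutation. Prepare wild-type and mutant plasmids side by side from fresh colonies with an endotoxin-free kit.

Next, check the DNA concentration and quality. RNA or genomic DNA inflates absorbance readings and upsets the ratio of DNA to reagent. Measure with a fluorescent dye and run about 200 ng, uncut and digested, beside a good prep. Expect mostly supercoiled plasmid, A260/280 near 1.8 and A260/230 around 2.0 or above, although none of these detects endotoxin. A wrong or rearranged clone is the third possibility, which whole-plasmid sequencing will settle.

The quickest test is to transfect the old mutant prep, if any remains, alongside the suspect prep, a clean prep, wild type and empty vector, keeping GFP and total DNA constant. Look at attachment and fluorescence after 24 hours. If only the suspect prep fails, discard it. If everything fails, thaw fresh cells, replace the reagent and test for mycoplasma.

Should clean, verified mutant DNA still be toxic, use two- to fourfold less, topped up with empty vector, and harvest earlier. Repeat the affected experiments, because normalizing to GFP will not correct for dying cells.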